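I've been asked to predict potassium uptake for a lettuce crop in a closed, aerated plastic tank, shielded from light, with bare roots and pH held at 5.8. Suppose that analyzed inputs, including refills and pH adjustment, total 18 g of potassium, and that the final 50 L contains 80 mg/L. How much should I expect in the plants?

I would be inferring what the crop gained from what the water lost. That overstates uptake whenever a nutrient has somewhere else to go in quantity. With manganese in just this sort of tank, over half of the depleted amount can be absent from the plants, roots included, so depletion gives only a ceiling and an estimate takes tissue analysis.

But the request is for potassium. Its salts remain soluble at these concentrations, it forms no gas or insoluble oxide, and bare roots come with no substrate to bind it. Like most nutrients in closed culture, it should balance within about 10%.

The ordinary subtraction will do. The tank retains 50 L × 80 mg/L, or 4 g, so I'll predict about 14 g in the crop.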